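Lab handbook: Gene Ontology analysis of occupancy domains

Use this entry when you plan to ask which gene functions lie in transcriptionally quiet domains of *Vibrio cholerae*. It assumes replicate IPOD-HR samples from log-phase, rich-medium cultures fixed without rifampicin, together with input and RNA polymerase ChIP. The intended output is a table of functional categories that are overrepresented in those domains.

Build two gene lists, one from positive domains and one from verified negative domains.

1. **Call extended domains of each sign.** In one or more *V. cholerae* strains, some quiet regions score persistently below zero. This class is AT-rich, includes acquired genes and often overlaps H-NS binding. Positive domains favour metabolic genes, so using them alone gives a lopsided picture of quiet functions.
2. **View each replicate before polymerase subtraction, starting at known silenced islands.** Depletion must recur at this stage, since subtraction can itself push scores down.
3. **Require ample input coverage and low polymerase.** Sparse input makes ratios unreliable, and abundant polymerase argues against silence. Drop negative calls that fail this step or the previous one.
4. **Test each list separately against all adequately covered genes.** Merging unlike classes can dilute their enrichments.
5. **Assign a silencer only from other evidence.** Loss of *hns* increases polymerase in just a subset of either class.

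Present the two enrichment tables side by side under the heading "candidate silenced regions".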